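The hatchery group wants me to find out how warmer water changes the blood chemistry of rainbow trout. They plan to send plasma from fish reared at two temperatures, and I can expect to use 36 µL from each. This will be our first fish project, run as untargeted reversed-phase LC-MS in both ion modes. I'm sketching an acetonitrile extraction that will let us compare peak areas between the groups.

Going straight to acetonitrile would cost me signal and precision. For plasma profiling, 1% formic acid added first is known to boost average intensity in both modes and improve repeatability, mostly in positive mode, and I'll carry that over to trout plasma. Acidifying at the autosampler vial would be too late to gain intensity. I'll mix 4 µL of 10% aqueous formic acid into each 36 µL, keep the wait uniform, and add four volumes of cold acetonitrile. Every fish sample, blank and pooled control will get this treatment.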